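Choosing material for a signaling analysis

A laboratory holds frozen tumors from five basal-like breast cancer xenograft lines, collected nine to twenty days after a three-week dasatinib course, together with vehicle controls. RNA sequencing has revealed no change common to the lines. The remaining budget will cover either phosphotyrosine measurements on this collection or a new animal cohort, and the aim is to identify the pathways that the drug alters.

The stored collection should come first. Writing it off confuses elimination of a drug with recovery of a tissue. Following weeks of dasatinib, phosphorylation can remain depressed for one to three weeks, even in growing tumors with no common RNA response. Express each site as log2 of its treated intensity over that line's vehicle mean, taking loading corrections from unenriched peptides. Expect Src family kinases, substrates such as CDCP1, and the targets DDR1 and ephrin receptors to decline together. Because persistence is sparsely documented, plot these ratios against days since dosing.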